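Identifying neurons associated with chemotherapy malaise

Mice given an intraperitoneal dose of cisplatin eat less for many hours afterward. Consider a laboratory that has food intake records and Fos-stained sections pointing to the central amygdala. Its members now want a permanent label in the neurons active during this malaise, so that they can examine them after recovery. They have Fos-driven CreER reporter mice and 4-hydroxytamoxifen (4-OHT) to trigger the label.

A labeled neuron arises when activity induces CreER and 4-OHT allows that enzyme to recombine the reporter. CreER lingers and the drug acts for hours, so the label pools events across a broad window. Here there are two events, since the central amygdala responds briefly to being handled and injected and for longer to feeling ill. Dosing at the customary Fos peak of about one hour risks capturing both. Saline controls can show that unwanted cells are present but cannot pick them out.

The remedy is to let the brief response decay and to choose the interval by contrast with a sham injection.

1. Habituate animals for five days. House them alone from three days before labeling until the day after, and avoid general anesthesia, itself a stimulus for this nucleus.
2. Assign cisplatin and saline groups to receive 4-OHT after either two or five hours. Establish a baseline with a fifth group given 4-OHT only.
3. Administer 50 mg/kg of 4-OHT intraperitoneally, freshly dissolved at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Timing must be reassessed for oil formulations.
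4. Measure labeled-cell density at equivalent rostrocaudal levels, keeping hemispheres and subdivisions separate.
5. Calculate normalized labeling as target density divided by primary visual cortex density. Because cisplatin acts throughout the body, first establish that it leaves this reference unchanged.
6. With the mouse as the unit of analysis, find the interval at which saline is near baseline and cisplatin remains well above saline. Use it even when another interval produces more fluorescent cells.

The suggested intervals come from formalin pain, where injection-related labeling persists at two hours and has mostly subsided by five. That guidance is preliminary, and whether it transfers to cisplatin must be settled by the comparison above. Waiting also sacrifices neurons active only at onset, so transient stimuli and questions about the initial response call for earlier dosing.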